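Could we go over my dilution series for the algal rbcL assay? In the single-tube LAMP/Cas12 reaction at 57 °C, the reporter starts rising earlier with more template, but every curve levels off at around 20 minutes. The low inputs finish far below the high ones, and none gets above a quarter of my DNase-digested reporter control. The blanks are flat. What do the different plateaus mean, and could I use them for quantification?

My best bet is that your Cas12 is losing activity at 57 °C and is essentially dead by 20 minutes. High inputs amplify early and get more cleavage time, while low inputs make their product when little enzyme remains. The digested control shows that plenty of reporter is left, and exhaustion of LAMP reagents should make low inputs level off later, rather than at the same time.

To check, hold the Cas12 and guide in reaction buffer at 57 °C for 0, 5, 10, 20 and 30 minutes, then add reporter and a fixed amount of target and read at 37 °C. Activity disappearing over that period would confirm it. You can also add fresh complex to a finished reaction, well away from your setup bench, which should restart the signal. If the enzyme survives heating, try an extra 2 mM magnesium in a finished tube, since pyrophosphate from LAMP ties it up.

I wouldn't quantify from the plateaus. They track input, but through a race between amplification and enzyme decay, so a small temperature difference or an inhibitor in an algal extract could look like a large change in copies. Late positives could be missed entirely, and even your flat blanks could hide late amplification, so check them with a LAMP dye.

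Instead, plot the time to a low, fixed threshold against log copy number. Run tenfold standards in triplicate each time, set up cold so everything starts together, and spike a known amount into an extract to check for inhibition. Expect roughly order-of-magnitude estimates, with more scatter near the detection limit, and use qPCR if you need to resolve twofold differences.

To recover the weak samples, scan the complete reaction from 55 down to about 45 °C, with loop primers to offset slower amplification. Each active Cas12 cuts many reporters, so a cooler reaction may give more signal from less amplicon. The optimum depends on your enzyme and primers, so choose by low-input reporter signal with clean blanks, since a gel or dye will steer you too hot. If that fails, use a heat-stable enzyme such as AapCas12b with its own guide at about 60 °C. Adding your present Cas12 afterwards at 37 °C also works if a yes or no result is enough.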